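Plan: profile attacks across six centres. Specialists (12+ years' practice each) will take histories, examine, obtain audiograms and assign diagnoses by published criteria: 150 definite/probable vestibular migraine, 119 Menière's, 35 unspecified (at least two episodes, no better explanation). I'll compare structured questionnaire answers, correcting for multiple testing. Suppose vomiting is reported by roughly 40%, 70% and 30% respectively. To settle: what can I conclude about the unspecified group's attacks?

Between an attack and your final percentage, the patient has to reach a specialist centre, receive a diagnosis and remember the symptom. People with mild attacks who never get referred drop out at the first step, so all three figures describe clinic patients.

At diagnosis, the criteria sort people partly by their attacks. Those with long episodes and documented hearing loss tend to go to Menière's, those with migraine features and moderate or severe episodes go to vestibular migraine, and the remainder stay unspecified. Could that manufacture your result? It would make a comparison of hearing symptoms or headache largely circular. Vomiting, however, is not a Menière's criterion and enters only indirectly through migraine headache criteria. Sorting by duration and severity may help explain its frequency, but the figure still describes the patients who end up in each group.

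At the questionnaire, someone with two attacks has had fewer chances to vomit than someone with twenty, and antiemetics or forgetting can turn a yes into a no. To erase the gap with Menière's, though, these losses would have to hide more than half of the unspecified patients who would otherwise report vomiting, while sparing the Menière's group. That is unlikely for so memorable a symptom, although a ten-point gap could arise this way.

Finally, 30% of 35 is ten or eleven people, with a rough 95% interval of 17–47%. The 40-point difference from Menière's is over four standard errors and should survive ordinary correction. The ten-point difference from vestibular migraine is only about one.

You can conclude that attacks in your unspecified group involve reported vomiting in a minority of patients, clearly fewer than in Menière's and not detectably different from vestibular migraine. That supports a less vomiting-prone profile than Menière's, without establishing a distinct disease or a shared cause with migraine.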